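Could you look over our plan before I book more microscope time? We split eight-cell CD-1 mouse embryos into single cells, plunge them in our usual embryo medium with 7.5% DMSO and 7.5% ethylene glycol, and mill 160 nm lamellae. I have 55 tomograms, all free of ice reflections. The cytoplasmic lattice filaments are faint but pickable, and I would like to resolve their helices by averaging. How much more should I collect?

First, freeze new cells in just 2.33% DMSO and 2.33% ethylene glycol. Your whole-embryo recipe gives single blastomeres about triple what they need, which dims protein against solvent and hampers alignment. Clean ice cannot warn you of that.

Give them 3 minutes in KSOM with 1.75% of each, then 3 minutes at 2.33%, and plunge them well spaced. Do not stop at 1.75%, where vitrification is incomplete. Try doses either side of 2.33% on your plunger, adopt the lowest that consistently vitrifies, and only then book the long session.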